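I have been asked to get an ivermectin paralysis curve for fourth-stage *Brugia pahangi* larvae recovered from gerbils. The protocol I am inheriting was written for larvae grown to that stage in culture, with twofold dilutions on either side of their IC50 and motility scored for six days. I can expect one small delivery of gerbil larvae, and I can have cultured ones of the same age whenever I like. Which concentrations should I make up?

The inherited range rests on cultured larvae, and that bothers me. In heartworm, mouse-reared larvae need over a hundred times more moxidectin for paralysis than cultured ones of the same age. If *Brugia* does anything similar with ivermectin, my twofold series will leave every worm swimming. The cultured heartworms may be frail, or the mouse and the recovery may select tough ones, but I would choose my doses the same way in either case.

I can't just multiply by a hundred, since both my species and my drug are different. I need a direct comparison. A few gerbil larvae and a few age-matched cultured ones will go side by side for six days in matched vehicle, the cultured IC50, and 10, 100 and about 300 times that concentration. Any dose that precipitates comes out.

If gerbil-larva immotility never reaches 50%, I will report the IC50 as greater than the highest usable dose. Otherwise, the full series gets centred on that crossing. Today I will check solubility and make up only the pilot doses.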